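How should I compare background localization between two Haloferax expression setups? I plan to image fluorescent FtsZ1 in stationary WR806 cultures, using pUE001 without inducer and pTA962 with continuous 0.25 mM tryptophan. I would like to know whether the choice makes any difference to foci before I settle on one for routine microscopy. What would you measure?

Most people would start by marking each cell as having foci or not. That makes these setups look interchangeable, because most stationary cells are positive in both. Yet a positive pUE001 cell has several little spots, roughly a tenth as bright as the single large focus typical of pTA962.

Measure how bright, how large and how numerous the spots are, alongside the positive fraction. Use one set of acquisition settings that detects weak spots and leaves strong ones unsaturated. Take background from supplemented cells with no plasmid, and tally division rings separately.

The choice matters even more once growth resumes. The weak spots are gone within 12 hours in tryptophan-free medium, while around half of induced pTA962 cells still carry foci after 18 hours.

For routine baseline imaging, go with pUE001 and accept that its rings will be faint. Leave tryptophan out of everything, including precultures, since the plasmid's trpA covers that need. Add 0.45 mM uracil and 0.16 mM thymidine, and give stationary cells 12 to 18 hours in fresh medium before imaging.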